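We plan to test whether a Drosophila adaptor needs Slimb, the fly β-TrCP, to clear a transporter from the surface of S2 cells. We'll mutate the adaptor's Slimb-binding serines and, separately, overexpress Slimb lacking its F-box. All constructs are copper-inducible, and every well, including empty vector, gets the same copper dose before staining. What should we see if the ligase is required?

Copper might affect trafficking, but your matched dosing accounts for that.

The harder issue is that both manipulations converge on one short stretch of protein. Erasing a site or plugging it can evict all its users, known and unknown.

You should see the transporter stay on the surface in both cases. However, you could see exactly that if another protein works through those serines, and you would then assign its job to Slimb. Human β-TrCP poses this problem with Vpu and tetherin, where labs still differ over the ligase requirement. For your adaptor, a second partner is only a suspicion to check.

As designed, the experiment supports motif dependence alone, even if full-length Slimb proves inert. Remove endogenous Slimb, ideally by knockout, made conditional if the cells need it. Flies have just one such gene. Compare wild-type and mutant adaptor in those cells, each against a no-adaptor control, and then restore Slimb. Activity surviving RNAi would be inconclusive. If the motif works through the ligase, knockout should reduce wild type to the mutant's level, and add-back should reopen the gap.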